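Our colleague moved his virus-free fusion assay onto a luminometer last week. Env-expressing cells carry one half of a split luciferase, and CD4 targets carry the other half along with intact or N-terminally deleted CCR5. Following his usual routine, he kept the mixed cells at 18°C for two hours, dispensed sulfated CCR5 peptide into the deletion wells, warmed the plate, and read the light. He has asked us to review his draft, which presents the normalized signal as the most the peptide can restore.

The draft cannot yet claim a maximum, chiefly because the peptide arrived after the preincubation. Engagement of the deleted receptor seems to take hours and to depend on bound peptide. His cells therefore began that step only on warming, when Env probably starts to decay. The shortfall can be severalfold, whatever instrument detects fusion.

He should repeat the plate with 200 μM peptide present from first cell contact. He should also raise the holding temperature, since 18°C suits intact CCR5 but allows little engagement of the deletion. The right setting is the warmest that still blocks fusion with peptide present, probably near 27°C. The intact reference needs a separate plate at its own arrest temperature. After two hours, both plates go to 37°C for two more, with the peptide left in.

Within the reporter's linear range, percent rescue is 100 times the peptide-dependent increase in light divided by the background-corrected intact signal. Wells given saturating gp41 inhibitor just before warming should stay at background.

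Support for this schedule is narrow, so he should retain late-peptide and direct 37°C controls and extend the hold until rescue levels off. The revision should state receptor densities and describe capacity under favorable conditions.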